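Mouse geneticists expect that deleting a receptor will silence its target. But in mice reared on vitamin A, the induced protein Stra6 remains for weeks after its receptor is removed, possibly because old protein lingers.

Likewise, B16F10 melanoma cells that were once crowded make poorer tumours despite high viability, probably because they have shifted towards slower growth. In each case, an earlier environment shows up in a later measurement.

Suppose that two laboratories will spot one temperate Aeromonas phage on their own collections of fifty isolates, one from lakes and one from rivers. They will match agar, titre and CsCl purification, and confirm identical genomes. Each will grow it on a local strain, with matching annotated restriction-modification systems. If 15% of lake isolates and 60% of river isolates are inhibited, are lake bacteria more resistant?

The protocols agree, but the materials' pasts do not, and a past can keep acting after its conditions end.

- The earlier environment is diet, crowding or, here, the producing bacterium.
- The false comfort is deletion, viability or a pure, verified genome.
- The misplaced explanation is another receptor, bad injections or resistant lake bacteria.

That conclusion is therefore premature. Temperate Vibrio anguillarum phages can differ severalfold in spot-test range through propagation host alone, even when genomes, purification and defence annotations match. In Aeromonas, treat this as a possibility to check. Spot both stocks on both collections, at equal titre and in triplicate. A real habitat difference should appear with either stock, whereas a propagation effect should travel with the stock.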